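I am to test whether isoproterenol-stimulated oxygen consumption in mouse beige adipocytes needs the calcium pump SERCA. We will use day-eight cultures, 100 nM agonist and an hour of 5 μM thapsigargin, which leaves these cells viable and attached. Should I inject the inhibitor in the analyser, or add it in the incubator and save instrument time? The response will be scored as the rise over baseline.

Most people would worry about killing the cells, but they survive this exposure. What bothers me is that, with pretreatment, my zero is measured on cells already under treatment. If a treatment moves the reference, that movement gets reported as a change in the thing of interest. Urine analysts meet this when they divide by osmolality: drinking lowers it, and a signal that stays flat appears to climb.

I would be subtracting, so any rise in resting respiration would come straight off the response, and I would credit SERCA with the loss. In UCP1-knockout brown adipocytes, thapsigargin can raise the resting rate while leaving the stimulated peak alone. For beige cells that is only a suspicion, and I need the whole trace to settle it.

So I will inject in the analyser. I'll record untreated respiration, add thapsigargin or vehicle, read every six minutes for an hour, then add isoproterenol and follow the peak. I will consider dependence only if the peak minus the pre-drug rate is smaller with thapsigargin than with vehicle.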